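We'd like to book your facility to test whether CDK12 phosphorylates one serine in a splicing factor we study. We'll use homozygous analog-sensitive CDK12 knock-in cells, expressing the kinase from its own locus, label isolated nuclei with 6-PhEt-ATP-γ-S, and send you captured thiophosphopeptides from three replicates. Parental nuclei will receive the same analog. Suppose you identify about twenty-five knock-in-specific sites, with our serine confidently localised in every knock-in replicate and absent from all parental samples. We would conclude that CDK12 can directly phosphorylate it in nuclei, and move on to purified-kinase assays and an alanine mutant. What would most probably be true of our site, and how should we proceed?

The main way this could mislead you is if another kinase put the thiophosphate on your serine. Some native enzymes can use bulky ATP analogs weakly, but they are also present in the parental nuclei, which receive the same analog. A downstream kinase activated by CDK12 would mostly use ordinary ATP, leaving a phosphate that the capture chemistry should not recover as a labelled site.

Could the two lines differ enough to produce the result anyway? A knock-in clone might express more of your splicing factor, or the gatekeeper mutation might weaken CDK12 and shift transcription, lifting a background site above detection. That is possible, but it requires both background labelling of this serine and a sizeable difference between the lines, and nothing you describe points to either. Random missed identifications are also an unconvincing explanation for a clean split across all six samples.

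Expression from the native locus removes the usual worry about excess kinase, and isolated nuclei retain much of the organisation that a lysate loses. Confident localisation in every replicate makes a neighbouring residue unlikely. About twenty-five specific sites is a plausible yield for this selective chemistry, and a splicing factor is a natural partner for a kinase that works alongside elongating polymerase and RNA processing machinery. A proline immediately after your serine would fit better still.

So I think your serine is most probably a real, direct CDK12 site in isolated nuclei, and I'd expect purified kinase to phosphorylate it. Your wording is appropriately limited, since it makes no claim about occupancy, function or CDK12 being the only kinase responsible in living cells. Book the run as designed and, given that result, proceed to the assays with CDK12 and cyclin K, comparing the wild-type substrate with the alanine mutant.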